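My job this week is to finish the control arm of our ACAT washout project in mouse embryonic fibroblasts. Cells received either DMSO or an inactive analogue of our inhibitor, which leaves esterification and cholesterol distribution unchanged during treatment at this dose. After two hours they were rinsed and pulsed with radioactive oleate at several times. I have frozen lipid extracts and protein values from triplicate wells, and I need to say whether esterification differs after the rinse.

The word washout makes me pause. When ACAT has been blocked, even briefly, unused cholesterol gathers nearby and feeds a surge once the drug leaves. An oleate pulse then overstates enzyme recovery, and I would need lysates in cholesterol-rich mixed micelles.

These wells, however, received an analogue that neither blocks esterification nor shifts cholesterol. There is no backlog of substrate to release. The ordinary pulse answers the question, so I'll work up the extracts I have.

1. I'll check the records to confirm that both groups had the same rinses, DMSO concentration, oleate preparation and pulse length, and that the pulse fell within the linear range for these cells.
2. I'll add 50 µg cholesteryl oleate carrier to each extract, dry it under nitrogen and redissolve it in a small, equal volume of solvent.
3. I'll spot the samples on silica plates beside a standard and develop them in petroleum ether:diethyl ether:acetic acid at 90:10:1.
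4. I'll locate the cholesteryl ester bands, scrape them into vials and count them along with a blank.
5. For each well, I'll subtract the blank dpm and divide by the oleate's dpm per pmol, the pulse duration in minutes and the mg protein represented by the spotted extract.
6. I'll express the analogue rates as percentages of the DMSO mean from the same time, since rinsing and fresh medium may affect both groups.
7. I'll plot the individual wells and report the differences with their uncertainty, noting that wells from a single plating don't capture variation between experiments.

I expect values near vehicle, but I'll let the counts decide. If a difference appears, I'll repeat the experiment on another plating before interpreting it. Nothing in this arm calls for solubilizing the enzyme.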